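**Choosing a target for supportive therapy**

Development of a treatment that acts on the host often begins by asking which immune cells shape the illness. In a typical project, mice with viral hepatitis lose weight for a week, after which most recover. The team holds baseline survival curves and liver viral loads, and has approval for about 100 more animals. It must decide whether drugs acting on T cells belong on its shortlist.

Divide the animals equally among isotype control, CD4 depletion, CD8 depletion and combined depletion. Screening with the combination alone is unreliable: the subsets regulate one another, and animals deprived of both can outlive those deprived of either. This pattern is far from universal, so test for it by comparing the combined group with each single group, correcting for multiple tests.

Groups of 25 reveal only large survival effects. Before striking T cells from the shortlist, examine the confidence intervals, daily weights and survivors' liver virus after three weeks of continuous depletion.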